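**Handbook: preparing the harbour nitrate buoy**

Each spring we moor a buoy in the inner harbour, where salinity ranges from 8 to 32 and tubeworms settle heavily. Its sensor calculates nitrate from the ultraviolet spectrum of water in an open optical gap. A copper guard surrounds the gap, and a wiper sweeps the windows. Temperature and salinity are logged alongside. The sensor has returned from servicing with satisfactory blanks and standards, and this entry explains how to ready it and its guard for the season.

Keep the copper guard and follow the normal preparation. Copper near an intake is a concern for analysers using Griess reagent, where leached metal, apparently as Cu(I), destroys the diazonium intermediate and lowers the result. This sensor measures light absorbed by nitrate itself. It has no colour reaction to disrupt, so the guard needs no special chemical challenge.

1. **Clean the windows as the manufacturer directs.** Films absorb ultraviolet light and distort the spectrum from which nitrate is calculated.
2. **Record a blank in fresh ultrapure water.** Lamp output changes with age, so the reference must be current. Dislodge any bubbles first, because they scatter light.
3. **Measure a standard near the expected harbour concentration.** Agreement within the sensor's specification confirms that its response has survived transport.
4. **Enable temperature and salinity compensation, and synchronise the clocks.** Bromide in seawater absorbs in the same region as nitrate, and its contribution changes with every tide. This step matters most for accuracy over such a wide salinity range.
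5. **Fit the guard and run the wiper.** Copper discourages settlement, while wiping removes silt and slime. Confirm that the guard obstructs neither the wiper nor the flow of water.
6. **Collect bottles at sensor depth at high and low tide.** Note the times and compare the laboratory values with the matching readings. Dissolved organic matter and turbidity can cause optical errors that clean standards do not show.
7. **Read a blank before and after cleaning at each visit.** The difference estimates the effect of fouling, and any remaining offset indicates drift. Shorten the service interval if fouling is appreciable.
8. **Renew the guard when it is badly corroded or overgrown.** A blocked guard slows water exchange and blurs tidal changes.

Accept the record when the blanks, standards and bottles agree within the laboratory's usual tolerances.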